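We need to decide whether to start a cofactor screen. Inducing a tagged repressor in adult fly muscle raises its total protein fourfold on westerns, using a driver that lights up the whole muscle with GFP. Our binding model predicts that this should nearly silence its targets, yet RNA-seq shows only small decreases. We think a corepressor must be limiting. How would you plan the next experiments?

The usual approach feeds fourfold into the model and blames the shortfall on missing biology, but that assumes every fiber received the same dose. Uniform GFP cannot establish this for another protein. If only a fifth of fibers accumulated repressor, even complete silencing there would lower bulk target RNA by only about a fifth.

Before screening, immunostain the tag in induced and uninduced muscle under the sequencing conditions. Counterstain nuclei and outline fibers so that negatives count. If all fibers brighten together, keep your input. Otherwise, use the controls to define positives and obtain their fraction, f, per fly.

Assuming comparable fibers and unchanged negatives, responders carry R = 1 + (4 − 1)/f times baseline. With your model written as g, predict bulk expression as f × g(R) + (1 − f) × g(1). Resample biological replicates and shift the cutoff to get a range.

How common such patchiness is remains unknown. Pursue the cofactor if the prediction still misses your RNA-seq values once f is measured.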